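Bafilomycin is used to trace vanishing proteins to lysosomes by halting their digestion there. However, the pump it inhibits also acidifies the Golgi. Prolonged treatment can leave proteins in that compartment, probably by stalling export, so lysosomal delivery seems minor. An inhibitor that disturbs a neighbouring process can thus give a false negative.

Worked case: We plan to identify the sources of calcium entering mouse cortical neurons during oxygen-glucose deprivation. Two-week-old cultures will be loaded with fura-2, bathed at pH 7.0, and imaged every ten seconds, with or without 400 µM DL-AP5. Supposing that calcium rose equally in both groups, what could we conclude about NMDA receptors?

The inference requires the drug to alter only one influence on the signal, since opposing changes can cancel. NMDA receptors, like lysosomal digestion, are the intended target. The disturbed neighbour is the acid-sensing channel ASIC1a, which also promotes calcium entry. Its extra activity might replace what was blocked, so we could conclude only that DL-AP5 had no net effect.

Whereas bafilomycin reaches both compartments through one pump, AP5's direct actions are separable. L-AP5 shares glutamate's ability to potentiate ASIC1a near pH 7.0, and D-AP5 does not. Repeat with the separate isomers, judging the receptors by 50 µM D-AP5. Because even non-potentiating blockers can raise extracellular glutamate during deprivation and aggravate ASIC-dependent injury, also compare vehicle and D-AP5 in ASIC1a-knockout cultures.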